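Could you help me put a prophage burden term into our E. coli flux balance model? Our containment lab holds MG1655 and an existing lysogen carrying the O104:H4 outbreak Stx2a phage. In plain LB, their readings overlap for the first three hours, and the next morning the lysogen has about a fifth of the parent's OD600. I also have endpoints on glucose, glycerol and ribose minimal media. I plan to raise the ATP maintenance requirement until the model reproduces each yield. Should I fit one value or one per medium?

Hold off on fitting until you have a full growth curve and a phage-to-chromosome copy ratio in each medium. Your LB endpoint probably reflects cells that grew and then lysed.

K-12 lysogens of this phage or a close relative can match the parent through exponential growth, then crash early in stationary phase to roughly 10-30% of its final OD. The apparent cause is prophage induction without any added inducer. A maintenance term would treat that lost biomass as though it had never been made.

1. Follow both strains for 24 hours in every medium, with biological replicates and matched aeration. Use a pilot to locate any decline.
2. Report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. If LB carryover gives two growth phases in minimal medium, fit the second.
3. Run qPCR for a phage gene and a chromosomal reference on the exponential starter and each final whole culture. Calculate ΔCt = Ct(phage) − Ct(reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The fold increase is 2^(−ΔΔCt).
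4. Where OD falls and copies rise sharply, treat induction as likely and exclude that endpoint from the maintenance fit.
5. Check whether the minimal-medium defects track the copy increases. Defects that do not track them support a separate metabolic cost.
6. Confirm by colony PCR that survivors retain the prophage, and take viable counts across the decline to check for death.

Fit a single burden term first, using media with neither an OD decline nor a copy increase. Add medium-specific terms only if those data require them.

Evidence for the crash is narrow, and its trigger is unknown, so rely on your own curves for timing and depth. Do not transfer the result to every Stx2a phage, since uninduced 933W lysogens can release no detectable phage.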